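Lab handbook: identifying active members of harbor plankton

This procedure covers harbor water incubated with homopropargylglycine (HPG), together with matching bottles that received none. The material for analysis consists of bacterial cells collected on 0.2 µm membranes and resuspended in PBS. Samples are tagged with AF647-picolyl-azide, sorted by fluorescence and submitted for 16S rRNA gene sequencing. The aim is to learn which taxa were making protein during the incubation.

A particle's signal depends on how much newly made protein it carries. Free virions carry so little that they approach the sorter's detection limit, which is why they warrant a six-hour click reaction under argon with 0.1 µM dye. Here the targets are whole bacteria, which hold far more protein and usually label well in 30 minutes. Use the ordinary cell procedure.

1. Wash the cells in PBS, because leftover HPG competes for dye.
2. Add the standard cell-labeling cocktail of dye, CuSO₄, THPTA, aminoguanidine and sodium ascorbate. Make it fresh, since ascorbate oxidizes on standing.
3. React for 30 minutes at room temperature, covering the tubes to prevent bleaching. Treat the HPG-free cells identically so that their background is comparable.
4. Wash away unbound dye and apply a DNA counterstain to distinguish cells from debris.
5. Place the positive gate above the HPG-free control, which accounts for nonspecific staining and chlorophyll.
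6. Sort the positive cells, confirm their staining by microscopy to catch gating errors, and proceed to sequencing.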